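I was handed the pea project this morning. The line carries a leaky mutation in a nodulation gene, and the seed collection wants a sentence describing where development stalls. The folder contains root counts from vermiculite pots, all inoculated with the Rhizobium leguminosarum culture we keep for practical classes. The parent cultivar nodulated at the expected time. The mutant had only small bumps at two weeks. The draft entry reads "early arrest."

Before I approve that wording, I need to know how well our teaching culture suits this cultivar. A leaky allele paired with an indifferent symbiont can look blocked earlier than it would with a good one. The parent's punctuality does not reassure me, since wild type can keep time with either.

I will grow the parent on low nitrogen with several pea rhizobia and pick the best by dried shoot mass. Then I will set up parent and mutant with that strain and the teaching culture side by side, using equal cell numbers. I will check early infection with marked derivatives and follow primordia, white nodules and pink nodules on dates suited to pea. Fixation assays and sections will cover anything that matures.

The deciding question is whether the mutant's shortfall against its parent shifts between inocula. If it stalls early with both, the entry can say so and list them. Otherwise, I will describe each pairing. My concern rests on limited Medicago evidence and may not carry over. Meanwhile, the entry will name our culture and leave the stage unassigned.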